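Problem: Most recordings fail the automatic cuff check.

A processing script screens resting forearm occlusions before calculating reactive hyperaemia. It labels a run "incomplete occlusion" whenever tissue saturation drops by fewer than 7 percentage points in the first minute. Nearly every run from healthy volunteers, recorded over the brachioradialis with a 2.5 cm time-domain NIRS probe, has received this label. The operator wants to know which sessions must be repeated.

Repeat sessions where the finger pulse or blood flow signal persisted, or where occlusion cannot be verified. Slope alone cannot identify a leak.

The cutoff rejects normal responses, since this kind of setup typically loses only 3 to 5 points per minute. Expectations of 10 or more suit some continuous-wave monitors, and neither oxygen consumption arithmetic nor greater sensing depth makes them transferable.

Remove the cutoff, restore verified runs, and use their first-minute slopes to establish a local range. The typical values are only lightly established, so prefer your own.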